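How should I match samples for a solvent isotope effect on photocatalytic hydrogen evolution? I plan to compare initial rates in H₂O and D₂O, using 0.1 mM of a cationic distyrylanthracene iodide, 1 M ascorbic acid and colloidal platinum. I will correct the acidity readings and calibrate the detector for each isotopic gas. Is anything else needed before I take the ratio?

Yes, you need an active catalyst in both solvents. There is a dye of this type that stays dissolved under your conditions and releases no measurable hydrogen. Molar ascorbic acid does not assemble it, but 25 mM sodium iodide does, and those aggregates work. Without them you could be dividing one baseline by another.

Add 25 µL of 1 M NaI per mL of final mixture, making each stock in the matching water. Mix quickly and never anneal. Compare glow, scattering and gas output with unsalted controls, particularly in D₂O, where you cannot assume identical assembly. Take your ratio from active, comparably aggregated samples.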